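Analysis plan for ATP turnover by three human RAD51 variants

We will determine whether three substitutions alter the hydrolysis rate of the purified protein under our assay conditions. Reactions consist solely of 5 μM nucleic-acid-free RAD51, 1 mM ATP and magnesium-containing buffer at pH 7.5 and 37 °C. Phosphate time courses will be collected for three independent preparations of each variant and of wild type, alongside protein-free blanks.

Rates will be compared directly at the single condition specified. RAD51 comparisons can be distorted when ssDNA is supplied well beyond about three nucleotides per protomer, since wild type then falls below its maximum and may resemble a slower variant. These reactions contain no DNA. There is consequently no DNA optimum to overshoot, and no titration is required for this question.

For each time course, we will fit a straight line to the early portion, before roughly a tenth of the ATP is consumed. We will subtract the slope of the matching blank and divide by 5 μM to obtain ATP hydrolyzed per protomer per minute. Blank correction deserves particular care because unstimulated hydrolysis is slow.

Technical repeats will be averaged within each preparation, leaving three independent values per protein. Each variant will be compared with wild type using Dunnett's procedure, and we will present absolute rates and differences with 95% confidence intervals. Conclusions will be stated as applying to DNA-independent hydrolysis at 1 mM ATP.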